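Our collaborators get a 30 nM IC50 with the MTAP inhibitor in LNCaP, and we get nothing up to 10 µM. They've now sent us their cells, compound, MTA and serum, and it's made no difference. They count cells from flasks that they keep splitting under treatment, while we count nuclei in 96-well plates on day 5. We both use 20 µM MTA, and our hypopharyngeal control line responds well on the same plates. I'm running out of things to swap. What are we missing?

You've swapped the materials but not the protocol, and my best bet is that five days is too short. Prostate lines can look resistant to MTAP inhibition for most of a week, yet have a nanomolar IC50 by about day 12. The drug is thought to act through MTA accumulation and its effects on polyamines and methylation, which some cells may initially buffer. LNCaP cells also double roughly every two to three days and are slow to start after plating, so you may be seeing only two doublings. Your control line shows that the compound works, but not that LNCaP has had long enough.

Ask your collaborators for their raw counts at each split and the day their IC50 was calculated. If their curves only separate after the first week, your results don't actually disagree.

These are the causes I'd consider, in order:

1. The cells need longer under treatment. Follow their flask schedule for at least 12 days, or as long as they do, with vehicle, MTA alone, inhibitor alone, and 20 µM MTA plus 1, 3, 30, 300 and 3,000 nM inhibitor. Count and split every four days, reseed equal numbers and plot cumulative doublings. Calculate the IC50 from split-corrected counts relative to MTA alone, and extend the run if it's still falling.
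2. They replenish MTA and drug at each split, while you may dose only once. MTA can be consumed by cells and by MTAP activity in serum, so refresh medium, drug and MTA every 48 hours, and match their order of addition and any serum heat treatment.
3. Your plate controls may barely be growing, or may be plateauing early. Compare day 0, 3 and 5 counts, and adjust the seeding density. LNCaP also clump and detach easily, so check your segmentation, coat with poly-D-lysine and fix without washing first.

To separate these in one experiment, seed plates from the same suspension as the flasks, with and without refeeding, and count both formats on day 5. If only the later flask counts show an effect, it's time or replating. If refeeding restores it, it's replenishment, and if only the flasks respond by day 5, look at the plate conditions. A rise in MTAP on a day 4 blot would hint at compensation, but that explanation is unproven, so rely on the longer assay.

Don't call LNCaP resistant or use it as a negative comparator unless it stays flat for the full course. Should that happen, compare base medium, especially methionine, and measure MTA in treated cells from both labs. Otherwise, for routine work, pretreat in flasks for 7 to 10 days and then plate into the same treatments for your usual count. Report each IC50 with its total duration and MTA concentration.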